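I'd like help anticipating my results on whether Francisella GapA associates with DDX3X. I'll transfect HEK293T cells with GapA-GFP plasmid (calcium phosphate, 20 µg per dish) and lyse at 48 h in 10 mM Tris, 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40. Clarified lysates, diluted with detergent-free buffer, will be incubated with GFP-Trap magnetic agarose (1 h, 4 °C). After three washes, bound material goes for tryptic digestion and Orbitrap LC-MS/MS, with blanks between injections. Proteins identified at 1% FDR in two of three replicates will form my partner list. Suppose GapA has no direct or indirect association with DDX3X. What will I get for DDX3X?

Your mass spectrometer will report peptides from everything left on the beads, whether it was held by GapA, GFP, the nanobody or the agarose. The question is therefore whether enough DDX3X survives without GapA's help to be identified.

It probably does. DDX3X is an abundant RNA-binding helicase in HEK293T cells and a familiar background protein in affinity purifications. Mild lysis without nuclease preserves its sticky RNA-protein complexes, and three washes will reduce them without eliminating them. Even a GFP-Trap pull-down that looks clean on a gel typically yields hundreds of Orbitrap identifications, and a few peptides are enough.

Your filters won't remove this background. The 1% FDR limits misidentifications, but these would be real DDX3X peptides. Background binding is reproducible, so it passes the two-of-three rule. Your blanks address injection carryover, but never touch the beads.

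You will most likely identify DDX3X in at least two replicates and list it as a partner despite there being no association. Run GFP alone in parallel at similar expression and compare intensities by label-free quantification or SILAC. With no association, DDX3X should appear at roughly equal levels in both, so define partners by enrichment over that control.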